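Dear student,

Every stock has a history, and what it has gained or lost along the way can turn up in your data under another name.

Think of WB800, a Bacillus strain used for making proteins. Its construction left pieces of cloning vector in its chromosome. Someone who adds a plasmid and checks for the backbone by PCR can get a convincing band even when the transformation has failed.

Or take the mold Neurospora, which peppers repeated DNA with mutations when it mates. A favorite crossing partner largely lacks this ability, probably through a faulty gene, and so drags down any rate averaged over both parents. One strain has something extra and the other lacks something, but both pass for ordinary.

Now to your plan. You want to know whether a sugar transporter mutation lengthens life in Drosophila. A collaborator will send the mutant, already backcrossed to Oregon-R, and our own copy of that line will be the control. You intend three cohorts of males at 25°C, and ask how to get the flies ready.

Our Oregon-R is your ordinary-looking strain. It has lived apart from the mutant, and whatever it has picked up will be entered under the transporter's name. I would look first for Nora virus, which is widespread and easily missed. The evidence is correlational, but it probably costs enough life for an infected control to flatter a mutant by 30–60%. Don't be comforted by a control median of 45–60 days, when healthy flies can reach 70–90.

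First backcross the mutant repeatedly to our own Oregon-R, since separately kept copies diverge genetically, then set aside two generations or more for cleaning. Run RT-qPCR on both stocks, using flies aged at least three weeks. Give embryos three minutes in 3% bleach and two one-minute rinses in distilled water, then let bacteria return from fresh food. Here my comparisons fall short, because those quirks are chromosomal and this one travels in feces. Never seed vials from untested flies, even our controls. Flip clean stocks separately, retest before collecting, and test old flies from every cohort.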